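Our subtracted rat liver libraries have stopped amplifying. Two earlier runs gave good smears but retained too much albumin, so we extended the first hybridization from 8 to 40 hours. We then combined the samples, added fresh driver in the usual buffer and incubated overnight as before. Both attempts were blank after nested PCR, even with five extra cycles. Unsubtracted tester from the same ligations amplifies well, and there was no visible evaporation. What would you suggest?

The likely cause is the 40-hour first hybridization with no extra PEG in the second. Only tester that is still single-stranded when the samples meet can form hybrids with two different adapters. By 40 hours those strands are so dilute that annealing has nearly stalled, and fresh driver adds none. Extra cycles won't rescue that, but raising PEG restarts annealing by increasing their effective concentration.

1. Reuse your ligations and keep the 40 hours at 68 °C, in 5% PEG 8000. Combine, raise PEG to 15% (2.5 µl of 55% stock per 10 µl, counting fresh driver) and hybridize for 24 hours. Denature only the fresh driver at the second step.
2. If albumin persists, add competitor. Amplify albumin cDNA, digest it with RsaI and add it without adapters to the driver in both rounds. I'd start at about 50 ng per tube, covering all the fragments that turned up in your libraries.
3. Run your original 8-hour subtraction alongside as a fallback, since the best timing varies with the material. If that is also blank, suspect degraded DNA or faulty hybridization buffer, so check the driver on a gel and make fresh buffer. Diluting a little unsubtracted control into the failed hybridization and amplifying it will reveal any PCR inhibition.
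4. Compare albumin and a known target by qPCR before cloning, using the fewest cycles that give a smear.

If albumin is higher in your tester, some will survive ordinary subtraction. Your two earlier libraries may still be usable if you probe colony lifts for albumin and pick the negatives.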